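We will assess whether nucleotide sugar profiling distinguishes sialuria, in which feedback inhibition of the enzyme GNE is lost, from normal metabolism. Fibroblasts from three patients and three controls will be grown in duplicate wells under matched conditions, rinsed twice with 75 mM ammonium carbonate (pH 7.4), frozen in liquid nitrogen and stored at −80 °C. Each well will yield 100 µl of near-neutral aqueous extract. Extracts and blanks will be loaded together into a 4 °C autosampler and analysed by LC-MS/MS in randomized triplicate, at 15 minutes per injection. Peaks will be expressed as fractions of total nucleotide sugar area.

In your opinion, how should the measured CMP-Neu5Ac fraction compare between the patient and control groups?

The CMP-Neu5Ac fraction should be clearly higher in the patient fibroblasts than in the controls.

CMP-Neu5Ac normally restrains its own production by binding an allosteric site on GNE, which catalyses the first committed step of sialic acid synthesis. In sialuria, the enzyme remains active but no longer responds to this brake. Free Neu5Ac accumulates, and more is converted to CMP-Neu5Ac. The other nucleotide sugars have no reason to rise in proportion, so the increase will survive normalization to total peak area.

CMP-Neu5Ac is relatively labile, which makes its wait in the autosampler worth estimating. Twelve extracts injected three times at 15 minutes each take 9 hours, plus a little for blanks. Its hydrolysis is promoted mainly by acid and warmth, and little should occur over that period near neutral pH at 4 °C. Randomized injection also spreads any small loss across both groups. To erase the difference, degradation would have to be extensive and fall preferentially on the patient extracts, and these conditions give no reason to expect either.

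The design is suitable as written. Expect an elevated CMP-Neu5Ac share in the patients, with the combined share of the other nucleotide sugars correspondingly lower.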